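You add peroxide to link two engineered cysteines in an ion channel, the current falls, and you blame the link for all of it. You may be overcounting. Peroxide can also inhibit through a single unpaired cysteine, possibly by oxidising it irreversibly. A subtraction collects everything a reagent does, whatever you bought it for.

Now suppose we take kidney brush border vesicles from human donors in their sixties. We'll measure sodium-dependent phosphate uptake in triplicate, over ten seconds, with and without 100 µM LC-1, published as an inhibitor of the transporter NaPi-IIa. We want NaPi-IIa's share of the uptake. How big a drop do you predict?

Again we're naming a difference after one target. If the drug shuts other routes, their traffic joins that difference. NaPi-IIa corresponds to our link, and its sister transporters to the lone cysteine, so suspect an overestimate.

The size you have to be told. LC-1 blocks the whole SLC34 family, NaPi-IIa, IIb and IIc, adding roughly 20–40 percentage points in human vesicles. You'll lose around three quarters of the uptake, when NaPi-IIa carries nearer 40% at this age.

We can't make control mutants of our donors, so we need a selective drug, BAY-767. Titrate both inhibitors up to 100 µM and run them beside vehicle. What BAY-767 removes is NaPi-IIa, the extra that LC-1 removes is NaPi-IIb/c, and what survives full LC-1 block is non-SLC34 transport.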